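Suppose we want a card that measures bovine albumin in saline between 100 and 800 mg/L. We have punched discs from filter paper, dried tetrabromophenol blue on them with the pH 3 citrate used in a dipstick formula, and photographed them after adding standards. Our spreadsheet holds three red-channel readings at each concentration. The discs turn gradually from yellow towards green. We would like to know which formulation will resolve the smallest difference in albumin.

Begin with the source of the colour. Free dye has a blue fraction f = 1/(1 + 10^(pKa − pH)). Albumin favours the blue form, which absorbs red light. Over the linear range, therefore, R = R₀ − mc, where c is concentration and m is proportional to the extra blue dye formed per unit of protein.

Lowering pH reduces f and gives a yellow blank. But the blank's mean, R₀, cancels between two readings, leaving ΔR = −mΔc. Resolution depends on m relative to noise, and too much acid can keep even bound dye yellow.

The equation cannot supply the best stock pH, because the wet disc's pH may differ from it. The mechanism is unsettled, but moving from pH 3 to pH 4 can roughly double or triple m.

So dry 5–10 mM dye and 100–250 mM citrate at pH 4 separately. Calibrate in triplicate at pH 3, 4 and 5 in one session, reading at 15 minutes. Compare slope, linear range and detection limit, 3.3 × SD(intercept)/m. Then vary citrate strength, since an excess can reduce m.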